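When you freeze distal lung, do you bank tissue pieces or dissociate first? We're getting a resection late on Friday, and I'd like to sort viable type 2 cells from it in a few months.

For sorting viable type 2 cells, I'd dissociate first, freeze the unsorted suspension, and sort after thawing. You needn't do it on Friday night, though. Cut the tissue into roughly 1 cm pieces, submerge them in cold DMEM/F12 with antibiotics or a tissue storage solution, and keep them at 4°C until Saturday morning. Aim to process within 24 hours.

Trim off the pleura and visible airways, mince, and digest for 45 to 60 minutes at 37°C with gentle mixing. A common mix is about 1.7 mg/mL collagenase I, 5 U/mL dispase and 10 U/mL DNase, though dispase units vary by supplier. Filter through 100 µm, lyse the red cells, and filter through 40 µm. Freeze at 5 to 10 million cells per mL in CryoStor CS10 or 90% FBS with 10% DMSO. Use a controlled cooling container at minus 80°C, and move the vials to liquid nitrogen by Monday.

If nobody can come in on Saturday, freezing pieces is a reasonable alternative. Mince to 1 to 2 mm, let the fragments sit in cold freezing medium for 15 to 20 minutes, and cool them slowly in the same way. Yield after thawing and digestion tends to be less predictable, but it's quick, and a few such vials make a good backup in any case. Snap-frozen tissue won't give you live cells.

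On sorting day, thaw quickly, dilute gradually into warm medium, and add DNase to limit clumping. Spin at 300 g for 5 minutes and sort live, CD45 negative, CD31 negative cells that are positive for EPCAM and HTII-280, using a 100 µm nozzle. Budget for losing around half the cells, and include 10 µM Y-27632 for the first few days if you're culturing them.

Freeze one small test vial and thaw it a week or two later. That lets you check recovery and staining while there's still time to request more tissue.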